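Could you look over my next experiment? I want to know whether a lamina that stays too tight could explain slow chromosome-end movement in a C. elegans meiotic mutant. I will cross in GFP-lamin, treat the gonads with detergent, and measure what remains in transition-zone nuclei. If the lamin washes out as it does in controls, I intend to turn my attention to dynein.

Add a set of gonads that never see detergent before you dismiss the lamina. In wild-type worms, lamin's rim-to-interior intensity ratio declines at meiotic entry. Some mutants with incomplete lamin phosphorylation show ordinary washout without that decline, so washout cannot clear your strain.

1. Prepare roughly five unextracted gonads each from the mutant and from wild type with the same tag.
2. Acquire single confocal sections of mitotic and transition-zone nuclei.
3. Working blind, subtract background and calculate rim divided by interior for each nucleus.
4. Divide each gonad's transition-zone mean by its mitotic mean.
5. Verify the decline in wild type, then compare the genotypes directly with gonads as replicates. Add gonads if the interval is broad.

Run your detergent experiment in parallel to judge severity. A reduced decline with normal washout is a partial lamina defect, although showing that it slows the chromosome ends would take another experiment. In that event, keep the lamina on your list of suspects. If both readouts match wild type, move on to dynein.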